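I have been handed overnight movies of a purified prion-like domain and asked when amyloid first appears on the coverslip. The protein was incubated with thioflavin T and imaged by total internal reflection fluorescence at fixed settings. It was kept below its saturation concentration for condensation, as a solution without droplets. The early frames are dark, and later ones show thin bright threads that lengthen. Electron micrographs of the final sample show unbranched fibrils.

A quick brightness score would mistime conversion if I were looking at condensates. Those glow with the dye from the start and can look unchanged while amyloid forms, so they call for a bulk fluorescence half-time backed by electron microscopy. But this sample has no droplets. The threads emerge against darkness, and the micrographs support reading them as fibrils. I can score the movies as usual. I will set a threshold from the early background, apply it throughout, and report when persistent threads first become detectable in each field.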